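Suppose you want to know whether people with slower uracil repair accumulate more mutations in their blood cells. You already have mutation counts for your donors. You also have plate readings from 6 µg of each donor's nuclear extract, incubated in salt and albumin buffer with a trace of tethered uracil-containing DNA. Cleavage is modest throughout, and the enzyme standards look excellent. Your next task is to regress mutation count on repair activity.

Hold off on that regression, because your predictor may largely reflect how much DNA was left uncovered. Beyond about half a microgram per well, extra extract tends to suppress cleavage, probably because its other proteins crowd onto the substrate. A donor with plenty of enzyme could rank last, and dividing by protein won't rescue the ranking.

Measure again with herring sperm DNA, starting at 1 µg/ml in samples and standards alike, to draw those proteins away. Verify that halving the extract halves the calculated activity. Then bring in your mutation counts.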